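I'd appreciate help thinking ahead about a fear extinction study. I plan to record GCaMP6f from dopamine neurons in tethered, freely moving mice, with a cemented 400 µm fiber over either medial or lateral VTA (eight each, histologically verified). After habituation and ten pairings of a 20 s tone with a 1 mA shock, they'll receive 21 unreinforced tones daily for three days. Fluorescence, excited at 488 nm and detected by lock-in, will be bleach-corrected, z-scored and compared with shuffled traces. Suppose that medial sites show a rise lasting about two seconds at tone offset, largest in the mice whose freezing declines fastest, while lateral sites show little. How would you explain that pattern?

Fiber photometry sums calcium-dependent fluorescence from the labelled neurons near the fiber tip. With GCaMP6f, a burst of population firing gives a fast rise that fades over roughly a second or two. Lock-in detection rejects room light, and shuffling tests whether a change is tied to the event, but neither removes changes caused by movement.

Movement deserves a thought because mice may stop freezing when the tone ends, and the fastest extinguishers may move most. To create your pattern, though, it would have to produce a consistent, upward, calcium-shaped signal at medial sites while sparing sites a few hundred micrometres away. Both groups have the same cemented implant, cable and task, so cable bending and brain displacement should affect them similarly. With eight verified placements each, the quiet lateral group makes a mechanical explanation unlikely.

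I would interpret the rise as a response to the omission of an expected shock. Assuming that the shock came at the end of the tone during conditioning, offset is when the mouse discovers that the outcome is better than predicted. Medial VTA dopamine neurons would then be signalling a positive prediction error, which could teach downstream regions, such as the medial nucleus accumbens, that the tone is now safe. Mice with a larger signal would update more per trial and lose their freezing sooner. The weak lateral response fits the different inputs and projections of that population, and suggests that it carries little of this particular signal.

On this account, the rise should be weak during habituation, strongest early in extinction, and smaller by day three as omission becomes expected. The link with learning speed is still a correlation. To test causation, inhibit medial dopamine neurons optogenetically at tone offset, which should slow extinction compared with the same inhibition between trials.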